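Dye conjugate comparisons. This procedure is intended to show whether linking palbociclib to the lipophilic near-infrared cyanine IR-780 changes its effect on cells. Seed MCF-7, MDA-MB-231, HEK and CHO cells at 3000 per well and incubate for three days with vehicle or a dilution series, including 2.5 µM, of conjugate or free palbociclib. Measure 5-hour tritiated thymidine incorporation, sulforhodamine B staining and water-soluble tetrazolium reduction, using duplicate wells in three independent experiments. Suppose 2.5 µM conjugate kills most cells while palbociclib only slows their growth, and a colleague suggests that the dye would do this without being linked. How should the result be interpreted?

My three readouts report DNA synthesis, attached protein and metabolic reduction, and none identifies which part of a molecule did the damage. Could the dye's colour mislead me? It absorbs mainly near 780 nm, far from the assay wavelengths, and optical interference wouldn't explain lost thymidine incorporation too. I accept the killing as real.

What would I see if linking contributed nothing? IR-780 is a lipophilic cation that accumulates in mitochondria and can damage them even without deliberate illumination. It would need to be toxic at 2.5 µM over three days, and that is well within the plausible range for this kind of dye. Mitochondrial poisoning would lower all three readouts, while palbociclib alone would mainly arrest growth through CDK4/6. That is exactly the pattern described, and neither vehicle nor extra cell lines separates the explanations.

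I can conclude that the conjugate is more cytotoxic than palbociclib, but I can't credit the linkage, and dye-driven toxicity is the likeliest explanation. I'd run matched dilution series of IR-780 alone and an unlinked equimolar mixture, ideally adding dye with a capped linker, all under the same lighting. Only a difference between the conjugate and those controls would support an effect of linking.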